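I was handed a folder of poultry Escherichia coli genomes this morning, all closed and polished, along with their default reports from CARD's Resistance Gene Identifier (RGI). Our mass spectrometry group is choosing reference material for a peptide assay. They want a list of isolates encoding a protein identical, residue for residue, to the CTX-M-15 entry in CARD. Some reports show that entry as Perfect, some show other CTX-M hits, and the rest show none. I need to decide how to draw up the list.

My first thought is whether the reports could be leaving out something I need. RGI hides Loose hits by default, and a tight bitscore cutoff can put a complete gene there over just a few substitutions. If I were asked which isolates lack a resistance gene in any of its forms, I would rerun with `--include_loose`, look at identity and coverage, and compare with ResFinder.

But this request is for an exact match to a protein that is already in CARD. That is what the Perfect category means, and Perfect hits are always shown. Anything pushed into Loose by substitutions would be disqualified by those same substitutions. The genomes are closed and polished, so I have little reason to worry about split genes either.

I will use the existing reports and keep rows where `Best_Hit_ARO` is CTX-M-15 and `Cut_Off` is Perfect, with identity and length both at 100%. Then I will remove duplicate isolate names and send the list, labelled "exact CTX-M-15 protein matches", with the software and database versions. No rerun is needed.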